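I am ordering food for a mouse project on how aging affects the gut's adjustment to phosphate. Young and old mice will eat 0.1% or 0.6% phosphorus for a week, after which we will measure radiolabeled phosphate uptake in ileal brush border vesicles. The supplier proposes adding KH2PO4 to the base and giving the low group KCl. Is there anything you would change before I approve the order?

Ask for a mixture of dibasic and monobasic salts. KH2PO4 acidifies the food, and KCl matches only its potassium. An apparent age difference in phosphate adaptation could therefore reflect how old mice handle acid.

The dibasic molar fraction is about 1/(1 + 10^(7 − pH)). For 0.6% phosphorus at pH 7.2, begin with 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. Have both finished foods, including the base, slurried identically in water and adjusted to the same pH. Recalculate and balance both cations.

Use one feeding schedule and sampling interval, and weigh the food consumed. Measure blood bicarbonate and urine pH at both ages, because matching food does not guarantee matching metabolic acid load. Verify that supplementation lowers renal uptake and increases urinary phosphate.

Acidic formulations might even reverse the intestinal response, although that idea rests on limited rat evidence and results vary between laboratories. Check it in your mice by including the supplier's formulation as a third arm, with cations controlled, before attributing any increase to phosphate.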